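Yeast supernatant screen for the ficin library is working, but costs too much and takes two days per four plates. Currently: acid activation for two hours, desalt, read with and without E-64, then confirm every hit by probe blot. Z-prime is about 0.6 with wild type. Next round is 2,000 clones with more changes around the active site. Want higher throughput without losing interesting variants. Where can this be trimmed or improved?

I would drop the desalting, run one kinetic read per clone, and save E-64 and blots for the hits. Active-site changes can weaken E-64 or probe binding while preserving catalysis, so requiring either could discard your most interesting variants.

1. Replace desalting with dilution. Activate in a small volume, then dilute five- to tenfold into 100 to 200 mM buffer at your assay pH, with 2 to 5 mM fresh DTT and 1 mM EDTA. Check the final pH, and spike in free fluorophore to test for quenching if your readout is fluorescent.

2. Try shorter activation. Compare 30, 60 and 120 minutes on wild type and several variants. Keep two hours if any lag, since it costs little when plates are batched.

3. Read in sealed 384-well plates, using 25 to 40 µL for 20 to 30 minutes. The library fits on six or seven plates with wild-type and empty-vector controls. Reread after a few hours to catch slow variants.

4. Pick generously. Take anything three standard deviations above empty vector, or the best 5 to 10% plus a spread of weaker clones if hits are plentiful. If specificity matters, spend the saved wells on a second substrate with a different P2 residue.

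5. Regrow hits and retest in duplicate with and without E-64. Keep resistant clones whose activity reproducibly exceeds host background.

6. Sequence, then blot only the best 10 to 20 unique variants and the oddities. Measure expression at this stage to separate better enzymes from better secretors.

Before committing, run one previously screened plate through both workflows. Aim for a Z-prime of at least 0.5, but judge mainly by recovery of known weak hits, which wild-type statistics won't reveal. If dilution loses them, try a low-background synthetic medium or longer reads before returning to plate desalting. Make glycerol stocks first, and stagger the cultures so that supernatants are equally fresh.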